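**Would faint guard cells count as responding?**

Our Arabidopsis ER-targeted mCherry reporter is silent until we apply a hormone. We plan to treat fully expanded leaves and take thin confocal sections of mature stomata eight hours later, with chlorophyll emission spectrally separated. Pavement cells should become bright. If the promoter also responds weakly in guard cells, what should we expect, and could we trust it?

**Best answer**

Chlorophyll is the obvious concern, but you are already separating its emission.

Dim cells beside bright ones do raise the possibility of borrowed label. In roots, ER-targeted mCherry constructs can also produce free mCherry, which enters neighbouring cells, fills their nuclei and cytoplasm, and imitates weak expression. That requires an open passage between the cells while the protein is present.

Mature guard cells have no functional plasmodesmata, and your reporter comes on only after they have matured. Pavement cells therefore cannot supply them.

Expect a weak response to appear as faint ER fluorescence that the guard cells made themselves. Go ahead as planned, image treated and mock-treated leaves at the same settings, and read a reproducible increase within guard cells as their own promoter activity.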